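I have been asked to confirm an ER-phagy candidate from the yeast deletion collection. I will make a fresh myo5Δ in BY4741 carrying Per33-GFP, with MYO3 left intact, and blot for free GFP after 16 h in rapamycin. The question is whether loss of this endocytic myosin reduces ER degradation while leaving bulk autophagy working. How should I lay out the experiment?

Most people would go straight to the overnight cleavage assay, and here that is right. The reason to pause over an actin-patch gene is that fresh end3Δ cells are too damaged to analyze after 16 h in rapamycin, even though the collection strain looks healthier in limited, unquantified comparisons. Anecdotally, myo3Δ myo5Δ is also too sick. Such cases call for survival checks and, if the cells die, acute loss of function with a 3 h colocalization readout.

My strain keeps MYO3, however. The myo5Δ single mutant remains assayable at 16 h, so I have no need for degrons. An early readout would also leave my question about degradation unanswered.

I'll confirm the deletion by PCR in two independent transformants. I'll grow them to log phase beside the tagged parent and an autophagy-deficient control such as atg1Δ. After taking an untreated sample from each culture, I'll add 200 ng/mL rapamycin and harvest equal amounts of cells at 16 h.

Next I'll prepare extracts, blot with anti-GFP, and keep the exposures within the linear range. For each lane, I'll divide free GFP by the sum of free GFP and full-length Per33-GFP. The parent should show induced cleavage, and the autophagy-deficient control should show little. I'll repeat this with independent cultures.

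In parallel, I'll follow bulk autophagy with GFP-Atg8 cleavage in matched strains. I expect ER-marker cleavage to fall in myo5Δ while bulk autophagy stays intact. That would support a selective role for Myo5 in ER-phagy, though it would not be a test of END3. I'll build the strains and run the standard 16 h assay.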